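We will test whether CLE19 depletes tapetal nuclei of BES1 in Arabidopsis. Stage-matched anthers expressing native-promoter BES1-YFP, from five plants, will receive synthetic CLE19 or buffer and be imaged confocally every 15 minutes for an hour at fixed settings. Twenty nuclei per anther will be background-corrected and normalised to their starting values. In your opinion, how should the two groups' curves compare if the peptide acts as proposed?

Let's list what the anther meets: dissection, buffer, a coverslip and laser light. The laser bleaches YFP, while wounding and submersion can stress cells and lower their pH, which also dims it. Both could pull the curves down. However, five imaging rounds at modest power should cost roughly a few percent to 15%, and the buffer anthers get the same treatment. These effects would have to be much stronger in the peptide group to create a false gap, and we have no reason to expect that.

Next comes the peptide, which probably carries trifluoroacetate from synthesis. Could that acid, or simply adding any peptide, dim the nuclei? At the usual micromolar doses, it is small beside a millimolar buffer and osmotically trivial. A short CLE peptide is also unlikely to damage membranes. A scrambled peptide would strengthen the claim of sequence specificity, but a nonspecific effect is an unlikely explanation for a clear decline.

Finally, we have the surfaces. Some peptide will stick to plastic, and the rest must get past the cuticle and outer wall layers to reach the tapetum. Adsorption matters little at micromolar concentrations, while slow entry could plausibly delay the response by a time point or two. That would mainly weaken a negative result. Once signalling begins, BES1 phosphorylation and relocation can occur within tens of minutes, so an hour is reasonable.

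If CLE19 acts as proposed, both curves start at 1, the buffer curve stays nearly level or drifts down slightly, and the CLE19 curve falls progressively below it, perhaps after a short lag, with the clearest gap at 30 to 60 minutes. We would average nuclei within anthers and compare the groups across the five plants. The extra decline would support nuclear depletion of BES1, although nuclear intensity alone cannot distinguish export from degradation.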